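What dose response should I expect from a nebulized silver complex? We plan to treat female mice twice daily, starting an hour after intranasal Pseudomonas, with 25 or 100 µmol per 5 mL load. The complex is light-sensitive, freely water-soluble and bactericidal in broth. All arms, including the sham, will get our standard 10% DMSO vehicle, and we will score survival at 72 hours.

Best answer: Your design assumes that a solvent held constant has a constant effect. But a background ingredient can act differently as the dose changes, bending the curve in a way that no drug-free control reveals.

Here that ingredient is DMSO, and your curve may run backwards. With water-soluble silver complexes in this model, 10% DMSO appears to erase most or all of the high-dose survival benefit, while low-dose results can shift either way. The evidence is thin and the cause unknown, but you could end up rejecting your best dose.

Giving everyone DMSO does not cancel it, so dissolve both doses in sterile water and run a concurrent infected water sham, adding about 1 mM phosphate if the blank needs ions to nebulize. If you must compare with compounds that need DMSO, keep your DMSO versions only as bridging arms at both doses, scored against their own sham.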